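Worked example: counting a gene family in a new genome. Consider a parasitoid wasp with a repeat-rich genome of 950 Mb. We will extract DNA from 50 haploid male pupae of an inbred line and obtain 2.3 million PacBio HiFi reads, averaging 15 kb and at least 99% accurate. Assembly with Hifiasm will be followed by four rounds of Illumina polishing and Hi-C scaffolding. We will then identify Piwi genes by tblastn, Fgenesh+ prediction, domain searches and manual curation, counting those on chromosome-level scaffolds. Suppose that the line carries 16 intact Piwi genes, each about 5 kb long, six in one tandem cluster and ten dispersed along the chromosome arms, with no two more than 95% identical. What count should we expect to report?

Picture one Piwi copy on its way to your count. It starts in a haploid male and is pooled with nearly identical copies from his inbred relatives. Could the assembler represent it twice? False duplication usually arises when divergent haplotypes are mistaken for separate loci. Pooling could retain a little variation, but inbreeding leaves few such haplotypes, and leftover redundant contigs would mostly stay off the chromosome-level scaffolds.

After extraction and shearing, our 5 kb gene travels in fragments of about 15 kb, often whole and with flanking sequence attached. Your 34.5 Gb of reads covers it about 36 times. Could it merge with a tandem neighbour? It differs from each at 250 or more positions, whereas a read carries at most about 50 largely uncorrelated errors over that length. Overlapping reads should therefore resolve all six clustered copies. During polishing it might attract a few misplaced short reads, but with roughly seven or more differences per 150 bases, most will map correctly, and the locus will survive. The dispersed copies lie on chromosome arms, where Hi-C placement is generally reliable.

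You should expect to report 16 Piwi genes, six in the tandem cluster and ten dispersed.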